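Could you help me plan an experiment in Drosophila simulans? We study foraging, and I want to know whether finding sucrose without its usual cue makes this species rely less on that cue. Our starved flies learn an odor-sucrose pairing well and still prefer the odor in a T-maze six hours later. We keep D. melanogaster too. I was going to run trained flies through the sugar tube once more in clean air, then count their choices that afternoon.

Give that second meal in an agar vial like the ones the flies starve in, and add no odor. In melanogaster, sucrose lowers learned approach in such vials, but leaves it intact when offered in maze tubes or with a novel odor. Your plan could make simulans look insensitive merely because of where it ate. The vial works even when training also happens in vials, so any unfamiliar chamber will not necessarily do.

This knowledge comes from a single laboratory and may not carry over to simulans. Run melanogaster alongside as your positive control.

1. House both species before and after training in 25 ml vials with 3 ml of 1% agar and a filter paper strip, at about 23°C and 60% humidity.
2. Prepare matching vials lined with either dried sucrose paper or plain paper. Store them away from your odorants. Stay with sucrose, as arabinose and ordinary food are not effective substitutes.
3. Train two sets per replicate, with opposite odors rewarded.
4. Three hours later, tip the flies into the lined vials for five minutes. Handle treatments in parallel and alternate which goes first.
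5. Move them back to sugar-free agar, and test six hours after training.
6. Calculate (flies at the rewarded odor − flies at the other odor) / total, and average the two sets. Collect at least ten replicates per condition in each species.
7. To check for satiety, include groups given five minutes of ordinary food instead, or sucrose three hours before training. Neither should score lower than plain-paper controls, which must themselves show memory.

If melanogaster shows no decline, inspect the vials and look for stray odors. If only simulans holds its preference, you have a candidate species difference under these conditions. Describe any decline as weaker memory expression, since a neural trace may remain.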